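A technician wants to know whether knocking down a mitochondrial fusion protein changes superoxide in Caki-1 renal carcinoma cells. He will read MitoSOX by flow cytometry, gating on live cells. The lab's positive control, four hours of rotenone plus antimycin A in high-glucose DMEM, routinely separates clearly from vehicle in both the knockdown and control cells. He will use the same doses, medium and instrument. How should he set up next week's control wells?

He should set them up as the lab always does.

There is a reason to pause over this control. In some renal carcinoma lines, MitoSOX hardly responds to 4–6 hours of these inhibitors while glucose is available, yet responds strongly when they are given without it. Someone setting up the assay from scratch would therefore begin with glucose-free medium. Because the outcome varies from lab to lab, that person would also test vehicle and inhibitors in both media, and keep the normal one if live cells shifted clearly in it.

This technician already has that answer. His own cells respond clearly and repeatably with glucose present, at the doses and time he intends to use. Taking glucose away would fix nothing, and it could kill cells if they express a lot of the cystine transporter SLC7A11.

Next week he should treat with vehicle or inhibitors for four hours, stain as usual and compare median fluorescence in the live gate. The control stays in high-glucose DMEM.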